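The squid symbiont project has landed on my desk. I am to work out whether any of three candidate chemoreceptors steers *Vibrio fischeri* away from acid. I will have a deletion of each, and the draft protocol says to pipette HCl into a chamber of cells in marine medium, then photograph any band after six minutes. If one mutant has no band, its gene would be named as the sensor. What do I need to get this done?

First I need a readout of escape, and a late photograph won't give me one. In *Helicobacter pylori*, cells can lack the band entirely and still flee acid in seconds. Receptors there also back each other up, so that no single deletion stops escape. Whether my symbiont behaves this way is an open question. I'll design as though it does, without assuming it uses equivalent receptors.

That means building the three doubles and the triple, since three fleeing singles would not clear any candidate. I also want a nonchemotactic control to show me what failure looks like.

For the source, I'll start with 100 mM HCl in a microinjection needle at 30 hPa, keeping the cells in their own medium at their usual temperature. I'll film at 30 frames per second, from 5 seconds before insertion to 30 seconds after. Track counts in six-frame blocks get divided by the pre-insertion count, with four movies per strain.

I'll book the microinjector, run wild type alongside every mutant, and report a defect only where the mutant keeps swimming by the tip as wild type leaves.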